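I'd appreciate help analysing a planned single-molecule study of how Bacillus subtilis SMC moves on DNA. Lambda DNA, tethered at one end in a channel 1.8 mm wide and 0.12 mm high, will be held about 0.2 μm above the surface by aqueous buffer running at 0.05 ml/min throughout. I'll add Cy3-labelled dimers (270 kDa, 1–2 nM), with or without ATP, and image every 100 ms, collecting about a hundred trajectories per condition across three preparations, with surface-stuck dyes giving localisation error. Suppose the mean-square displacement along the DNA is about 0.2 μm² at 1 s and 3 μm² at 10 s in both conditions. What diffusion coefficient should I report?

Pure diffusion would increase the mean-square displacement tenfold between 1 and 10 s. Here it rises fifteenfold, so dividing by 2t gives inconsistent coefficients of 0.10 and 0.15 μm²/s.

ATP cannot explain an excess that also appears without it. Cy3 bleaching shortens tracks, while localisation error and tether fluctuations mainly add a constant offset. Sticking to the surface would slow the protein. None readily produces upward curvature.

The buffer, however, pushes the protein as well as stretching the DNA. Its mean speed is about 3.9 mm/s, giving a wall shear rate near 190 per second and a speed of roughly 40 μm/s at the DNA. Assuming a hydrodynamic radius of roughly 10 nm, the drag is about 7 fN. Although tiny, this force acts continuously, and the expected drift, DF/kT, is roughly 0.1–0.2 μm/s. That is enough to rival diffusion over 10 s.

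Fitting MSD = 2Dt + v²t² to the two values gives D ≈ 0.094 μm²/s and v ≈ 0.11 μm/s, consistent with that estimate. Drift then supplies about 6% of the signal at 1 s and 37% at 10 s.

The value to report is about 0.09 μm²/s in both conditions, with drift stated separately. The final fit should use the full curve with a constant offset, or the displacement variance after subtracting mean displacement. Motion towards the free end that scales with flow rate would confirm drag, so the curvature should not be read as active translocation.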